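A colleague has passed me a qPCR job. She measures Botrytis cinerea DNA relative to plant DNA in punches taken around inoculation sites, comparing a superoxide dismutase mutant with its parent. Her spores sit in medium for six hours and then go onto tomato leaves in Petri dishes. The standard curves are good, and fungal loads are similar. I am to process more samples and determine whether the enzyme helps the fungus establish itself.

Every sample came from a detached tomato leaf, which is what catches my eye. That tissue can obscure detoxification defects, however precisely I quantify DNA. The six-hour head start also makes spores more tolerant of oxidants.

After checking unstressed fitness and independent transformants, I will put ungerminated spores of both strains on tomato and attached bean, Nicotiana benthamiana and Arabidopsis concurrently. Each of three runs needs five plants per host and at least three sites per plant and strain. At 48–60 hours I will sample whole sites, failures included, and note lesion frequency.

Plant reference genes differ, so I will scale loads to the parent within host and run. I will fit strain, host and their interaction, allowing for plant and run, and split results by host if warranted.

Then comes RBOHD activation-impaired Arabidopsis. Mutant/parent load there, divided by mutant/parent on wild type, should exceed one if the burst selectively restrains the mutant. I will give its confidence interval.

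My expectations rest on limited lesion evidence, so I will first pilot qPCR on attached versus detached tomato.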